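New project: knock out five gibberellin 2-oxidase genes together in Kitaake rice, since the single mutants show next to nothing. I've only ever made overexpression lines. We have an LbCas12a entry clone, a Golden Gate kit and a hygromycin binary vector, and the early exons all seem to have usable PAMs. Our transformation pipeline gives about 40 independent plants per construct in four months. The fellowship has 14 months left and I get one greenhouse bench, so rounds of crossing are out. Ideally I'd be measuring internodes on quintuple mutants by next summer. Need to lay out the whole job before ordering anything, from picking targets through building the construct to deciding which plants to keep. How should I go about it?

I'd build one ten-guide Cas12a construct and screen for quintuple knockouts in T0. Choose the closest stem-expressed paralogues, then two specific 23 nt spacers per gene at TTTV PAMs, upstream of the catalytic residues and checked against Kitaake.

Confirm your clone is plant-optimised, preferably D156R. Drive it with ZmUbi, and Golden Gate ten hammerhead-crRNA-HDV units in tandem behind a second ubiquitin promoter. Give every guide its own ribozyme pair, since compact arrays with ribozymes only at the ends can yield far fewer complete knockouts. This varies between labs, so check editing in a few resistant calli. Sequence the plasmid, and transform a second construct with different guides alongside as insurance, culturing at 30 °C.

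Amplicon-sequence around month six. Keep three or more independent plants with biallelic frameshifts throughout, or self those with a remaining heterozygous locus. Measure regenotyped T1 plants around months 10 to 12 against tissue-culture-derived wild types. Keep quadruples too, since excess gibberellin can reduce fertility.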